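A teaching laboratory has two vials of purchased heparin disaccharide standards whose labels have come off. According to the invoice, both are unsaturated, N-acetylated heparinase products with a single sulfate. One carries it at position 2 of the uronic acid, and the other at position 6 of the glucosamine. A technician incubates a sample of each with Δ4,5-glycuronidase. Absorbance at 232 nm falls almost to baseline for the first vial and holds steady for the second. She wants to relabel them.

The assignment follows from the origin of the signal. Heparinase cuts by elimination, leaving a double bond in the terminal uronic acid that absorbs near 232 nm. Glycuronidase releases that residue, which rearranges and loses the absorbance. Since absorbance is proportional to concentration, the fraction cleaved is approximately 1 − A(final)/A(initial), after correction for blanks and dilution.

A 2-O-sulfate blocks the enzyme, so a fraction near one implies a free 2-OH. A fraction near zero implies sulfation only if the enzyme is active and nothing else prevents cleavage. That second condition often fails for 3-O-sulfated tetrasaccharides, which can resist with the 2-position free and must be assigned with Δ4,5 2-O-sulfatase.

Here the invoice limits the candidates to two ordinary disaccharides, neither of them 3-O-sulfated, and the first vial demonstrates enzyme activity. Both conditions hold, so no further enzyme is needed. The technician should label the first vial as the 6-O-sulfated standard and the second as the 2-O-sulfated standard.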